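Dear colleague,

When two things coincide on the only scale we measure, we tend to see the one we expected. A palmitate-linked phosphorothioate oligonucleotide, for example, travels in an albumin-sized peak when plasma is sorted by size. Yet the peak can remain without albumin, possibly because scarcer proteins of similar size grip the drug. Size alone never identified its carrier. Now consider your plan.

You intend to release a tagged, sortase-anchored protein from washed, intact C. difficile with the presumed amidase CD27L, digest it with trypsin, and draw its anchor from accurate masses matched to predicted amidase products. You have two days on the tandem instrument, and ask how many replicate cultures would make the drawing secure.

Your mass, like that peak, can have more than one owner, and replicates will only repeat the ambiguity. Your albumin is the tripeptide stem beginning with L-Ala. A tetrapeptide stripped of that first alanine has the same formula, so both add 372.164 Da, and you could reproducibly draw alanine at the wrong end.

In this preparation, stems can begin at D-Glu, and the alanine most likely comes last. Nobody knows whether CD27L or a cellular enzyme is responsible.

Give the first day to fragmentation. Add trimmed stems to the search, including the alanine-free form at 301.127 Da. Loss of Glu (129.043 Da) with alanine retained puts Glu first, while loss of 89.048 Da puts alanine last. Once several ions agree, spend the second day confirming them in independent cultures.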